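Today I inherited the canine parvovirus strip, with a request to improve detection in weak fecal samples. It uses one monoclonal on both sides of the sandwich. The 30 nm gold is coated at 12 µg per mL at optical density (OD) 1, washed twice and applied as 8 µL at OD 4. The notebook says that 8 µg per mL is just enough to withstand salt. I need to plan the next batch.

I may need less detector, since even washed conjugate could cover this repetitive capsid before capture. I'll coat at 4, 8, 12 and 16 µg per mL and run every coating at OD 0.5, 1, 2, 4, 6 and 8, always with 8 µL. Each pairing gets two weak fecal positives and two blanks. The darkest line with stable gold and clear blanks wins, and a boundary result means searching further. Others' experience is mixed, with optima near OD 0.5 or up at 4–6, so my strips must settle the direction.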